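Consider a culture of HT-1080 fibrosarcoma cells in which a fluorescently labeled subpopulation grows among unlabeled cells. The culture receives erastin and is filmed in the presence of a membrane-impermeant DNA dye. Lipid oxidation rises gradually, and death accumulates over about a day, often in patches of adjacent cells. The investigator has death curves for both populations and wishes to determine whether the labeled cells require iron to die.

Most investigators would first add deferoxamine, and here that is appropriate. This poorly permeable chelator can miss iron dependence after rapid, light-driven GPX4 degradation, which calls for permeable 2,2′-bipyridyl. Erastin, however, acts over many hours, and deferoxamine commonly blocks such slow, drug-induced death. Add 100 µM deferoxamine with the erastin, maintain it throughout, and compare the labeled cells' death curve with that for erastin alone. Protection supports an iron requirement. Because chelator results differ among laboratories, verify the response in your own cells, including a deferoxamine-only toxicity control.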